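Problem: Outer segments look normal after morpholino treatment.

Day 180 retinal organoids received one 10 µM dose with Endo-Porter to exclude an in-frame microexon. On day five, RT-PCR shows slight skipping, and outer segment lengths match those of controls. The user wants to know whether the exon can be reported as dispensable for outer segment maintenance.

Likely cause: Most transcripts still contain the exon, so its function has not been tested. Skipping in mature organoids may rise throughout the first month, and structural changes can take that long to emerge.

Remedy:

1. Move the main imaging session to week four or later.
2. Hold the concentration at 10 µM. From about 25 µM, toxicity could itself damage outer segments.
3. Run single-dose and weekly-dose groups with corresponding control oligos, noting medium changes and lactate dehydrogenase release.
4. Track 100 × skipped / (skipped + full-length) weekly. Rough four-week expectations are a third for one dose and more than half for repeated doses. They are thinly supported, so verify skipping in the batch you image.
5. Once skipping is substantial, compare lengths with age-matched controls.

Interpretation: Normal lengths show only that the achieved loss was tolerated for that period. If segments shorten, measure total transcript and protein, since even an in-frame skip can lower protein. Compare with a knockdown of all isoforms before attributing the change to the exon.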